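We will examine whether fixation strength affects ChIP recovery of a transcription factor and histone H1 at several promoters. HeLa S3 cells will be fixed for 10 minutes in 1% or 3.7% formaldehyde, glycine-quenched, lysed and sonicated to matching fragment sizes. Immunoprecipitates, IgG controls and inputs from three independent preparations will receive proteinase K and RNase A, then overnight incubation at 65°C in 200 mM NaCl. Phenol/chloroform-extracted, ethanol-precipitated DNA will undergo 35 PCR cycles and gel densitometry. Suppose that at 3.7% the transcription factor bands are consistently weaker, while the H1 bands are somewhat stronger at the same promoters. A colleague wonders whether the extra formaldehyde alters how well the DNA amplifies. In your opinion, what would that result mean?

Your colleague's idea is chemically reasonable, since residual crosslinks or adducts can block polymerase. However, proteinase K and overnight heating at 65°C should remove most of them, and extraction and precipitation clear free formaldehyde, glycine and any methanol from the stock. A remaining template defect should also weaken the inputs and the H1 bands. H1 rises at the same promoters after the same cleanup, so poor amplification is an unlikely explanation, and your inputs provide a direct check.

Standard glycine quenching may be less complete at 3.7%, but that would simply extend the stronger fixation. Thirty-five cycles may approach plateau, which would compress differences without plausibly sending them in opposite directions, so treat the densitometry as semiquantitative.

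I would read the result as a real, protein-specific effect of fixation on ChIP recovery. Heavier crosslinking probably masks or modifies the transcription factor's epitope, and the extra sonication needed to match fragment sizes may damage it further. Mobile, lysine-rich H1 is probably captured more efficiently. These data don't establish the exact mechanism or imply altered occupancy in living cells. Normalise each band to its own input, and use 1% for the transcription factor, with 3.7% offering a modest gain for H1.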